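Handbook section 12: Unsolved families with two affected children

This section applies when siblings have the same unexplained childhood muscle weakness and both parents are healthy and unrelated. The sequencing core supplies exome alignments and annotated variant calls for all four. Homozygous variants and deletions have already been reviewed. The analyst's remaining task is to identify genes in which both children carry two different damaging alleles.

1. Across all genes, list those where the siblings share at least two rare heterozygous coding or splice-region variants. Impose no parental requirement, because one missed parental call would erase the gene.
2. Add parental genotypes to establish phase, ranking paternal-plus-maternal pairs highest.
3. Before rejecting a variant called in neither parent, inspect their reads. Carriers can receive confident reference calls, especially beside repeats.
4. Retain the pair if parental reads resemble the children's or are too sparse to judge, since neither finding excludes inheritance.
5. Verify segregation by Sanger sequencing, because siblings also share artifacts.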